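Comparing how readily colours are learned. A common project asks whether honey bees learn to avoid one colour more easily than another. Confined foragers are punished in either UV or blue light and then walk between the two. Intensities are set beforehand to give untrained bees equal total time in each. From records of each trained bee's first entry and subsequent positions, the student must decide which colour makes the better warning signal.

The ranking depends on what bees would have chosen without learning. Time in an arm is roughly the fraction entering multiplied by their mean stay. Because bees leave UV less readily, equal totals tend to require UV so dim that only about a third enter it first. With no learning at all, the group punished in UV would then score about two thirds correct, and the other group one third.

For each group, run controls with identical light exposure and no punishment, since exposure itself can reduce preference. Subtract the control fraction avoiding that colour from the trained fraction, and compare these changes with confidence intervals. Also plot occupancy each second: curves that separate and cross expose opposing biases.

When designing such a project, fix the readout and duration first. For first entry, test several intensity ratios, fit the UV fraction against log ratio, and verify the 0.5 point in fresh bees. This alternative match is untested and should leave surplus time in UV. The proportions above rest on one apparatus, so measure your own.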